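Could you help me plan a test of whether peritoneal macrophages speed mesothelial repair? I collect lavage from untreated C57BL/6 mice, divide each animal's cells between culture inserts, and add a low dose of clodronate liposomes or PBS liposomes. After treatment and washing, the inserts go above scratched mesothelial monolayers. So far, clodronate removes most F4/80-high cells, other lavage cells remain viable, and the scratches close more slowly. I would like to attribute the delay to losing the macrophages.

Most people would start by comparing closure between the clodronate and PBS liposome wells, and that is the right approach here.

Attribution gets harder when liposomes are injected into a living mouse. They drain from the abdomen into the circulation, and even a low dose kills Kupffer cells, so the outcome could reflect several tissues. Your cells first meet the liposomes in an insert, with no route to a liver or omentum. You can run an ordinary paired culture experiment.

1. Split each mouse's lavage equally among medium alone, PBS liposomes and clodronate liposomes. Match the lipid amount and exposure time in the two liposome conditions. The medium condition shows whether liposome uptake itself changes repair.
2. Prepare spare inserts for counting viable macrophages and other lavage cells in each run. Recover the adherent cells as well, since macrophages stick firmly and could otherwise appear to be missing.
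3. Wash every insert identically, returning any floating cells after spinning them down. Also treat and wash a cell-free insert, then place it over a monolayer to check for drug carryover.
4. Scratch equally confluent monolayers, rinse away debris, and assign the inserts to wells at random. Keep the serum concentration the same throughout.
5. Photograph marked fields immediately and at fixed intervals before the controls close. Have someone unaware of treatment calculate percentage closure as 100 × (starting gap area − remaining gap area) / starting gap area.
6. Average replicate wells within each donor and condition. Compare the liposome conditions at a time chosen beforehand, pairing by donor, and report the difference with a confidence interval.

If macrophage removal stays selective, the carryover control closes normally, and the delay repeats across donors, conclude that peritoneal macrophages support mesothelial repair in this culture system.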